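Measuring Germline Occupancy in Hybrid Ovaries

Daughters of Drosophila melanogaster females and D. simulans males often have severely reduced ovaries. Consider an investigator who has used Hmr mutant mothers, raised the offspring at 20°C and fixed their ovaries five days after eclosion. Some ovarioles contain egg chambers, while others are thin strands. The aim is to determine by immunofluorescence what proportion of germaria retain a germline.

The count depends chiefly on using a Vasa antibody that recognizes the proteins of both parents. The customary DSHB rat monoclonal recognizes only the melanogaster version. A hybrid inherits both alleles, yet only simulans Vasa has been detected in its germaria and stage 2–3 chambers. The monoclonal could consequently miss nearly every occupied germarium. Because melanogaster Vasa appears later, fluorescent older chambers and bands on whole-ovary blots offer no protection against this error.

First establish that a candidate polyclonal labels germaria in each pure species. Apply it to the hybrids, and adjust the microscope on their germaria, where signal may be faint. Verify apparent vacancies with Traffic jam, which marks somatic cells, and alpha-spectrin, which reveals germline spectrosomes and fusomes. Substantial true loss is expected. Finally, divide occupied germaria by all germaria scored, naming the antibody and the rule for selecting ovaries.

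The late onset of melanogaster Vasa rests on limited, qualitative evidence. Double labeling with both antibodies shows whether it holds for a particular strain and age.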